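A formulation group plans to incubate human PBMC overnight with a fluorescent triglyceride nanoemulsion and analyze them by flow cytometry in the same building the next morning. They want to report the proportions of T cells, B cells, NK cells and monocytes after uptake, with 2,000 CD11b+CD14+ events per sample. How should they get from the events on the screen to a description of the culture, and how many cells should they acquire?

Start with what a monocyte must do to be scored. It must survive, leave the flask at harvest, and stain brightly enough to enter the gate. Let M be the live monocytes harvested, g the share of them that fall in the CD11b+CD14+ gate, and T all live CD45+ cells harvested. The measured fraction is f = gM/T.

A fall in f can therefore reflect a smaller M or a smaller g. Overall viability cannot separate these, since it is dominated by lymphocytes and ignores cells absent from the tube.

This matters in practice. After overnight labeling with a particular perfluorocarbon emulsion and transport, human PBMC show an f roughly ten times lower than unlabeled cultures, at similar viability. A triglyceride emulsion without shipping may behave differently, so the group needs to measure M.

First, isolate the effect of the emulsion. Seed equal numbers of one donor's cells with and without it, and harvest them identically.

Second, remove the dependence on g. Stain for viability, CD45, CD11b, CD14, HLA-DR and CD33, and identify monocytes as live CD45+ single cells that are HLA-DR+ and CD33-bright, whatever their CD14.

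Third, remove the dependence on T by adding counting beads. Then M = (monocyte events/bead events) × beads added × (harvest volume/aliquot volume).

Fourth, compare the cultures. If M is similar, repeat with other donors and omit CD14 from the gate wherever it is dim. If M falls, base the experiment on the measured yield.

Finally, N acquired cells give about Nf gated events. Until f is known, borrow the cautious perfluorocarbon allowance of 0.05 times the cultured unlabeled fraction. Supposing a 10% baseline, N = 2,000/(0.10 × 0.05) = 400,000. Raising N sharpens the estimate of f but changes neither M nor g.

The group should begin with one bead-counted pair and acquire 400,000 live CD45+ single cells from the treated tube.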